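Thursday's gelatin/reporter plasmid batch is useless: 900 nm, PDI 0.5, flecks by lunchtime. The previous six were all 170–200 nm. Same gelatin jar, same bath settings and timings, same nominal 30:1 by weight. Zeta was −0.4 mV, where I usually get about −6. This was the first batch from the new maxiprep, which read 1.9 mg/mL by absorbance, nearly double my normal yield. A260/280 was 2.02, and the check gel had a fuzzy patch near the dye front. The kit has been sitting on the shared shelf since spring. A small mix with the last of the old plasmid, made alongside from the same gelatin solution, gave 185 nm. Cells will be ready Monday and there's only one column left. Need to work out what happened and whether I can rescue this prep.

Your maxiprep very likely contains RNA, and it should be rescuable. The high yield, 2.02 ratio and fuzzy patch all fit tired RNase in shelf-stored buffer. RNA inflates A260, so you added less plasmid than intended, probably leaving the particles near neutral and prone to aggregation.

1. Digest with fresh DNase-free RNase A, about 50 µg/mL for 30 minutes at 37 °C.
2. Remove the fragments, which still absorb. Add an equal volume of 13% PEG 8000 in 1.6 M NaCl, ice for an hour, spin at 12,000 g for 20 minutes and wash twice with 70% ethanol.
3. Redissolve, confirm the patch has gone, and quantify with a dsDNA dye.
4. Size a small 30:1 mix before Monday.

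Keep the last column as your fallback, using fresh RNase.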